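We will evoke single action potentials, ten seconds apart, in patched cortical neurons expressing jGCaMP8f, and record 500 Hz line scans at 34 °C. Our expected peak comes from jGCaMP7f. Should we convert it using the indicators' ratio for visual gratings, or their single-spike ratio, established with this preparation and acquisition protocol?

Uncertain spike counts would normally be the concern, but the patch electrode records every spike. Converting an expectation between sensors can still mislead, because a factor retains the conditions of its calibration. For gratings at 30 Hz, jGCaMP8f gives about 0.4 times the jGCaMP7f peak despite its larger single-spike response, probably through reduced build-up as well as missed peaks.

That reversal needs spike trains or sparse sampling, and you have neither. Isolated spikes cannot accumulate, and 2 ms sampling resolves the transient. Ordinary single-spike scaling is right, because its stimulus and sampling match yours.

1. Take the single-spike ratio for this protocol.
2. Multiply your jGCaMP7f value by it.
3. Record as planned, expecting larger peaks with jGCaMP8f.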